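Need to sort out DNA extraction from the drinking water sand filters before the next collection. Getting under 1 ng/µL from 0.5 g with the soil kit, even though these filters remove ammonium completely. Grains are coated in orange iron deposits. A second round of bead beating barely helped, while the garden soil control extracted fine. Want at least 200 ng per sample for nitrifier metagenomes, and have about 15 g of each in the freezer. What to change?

Most likely the iron oxides are binding the released DNA, so add phosphate before lysis to block them.

- Try 0.5 g with 0.2 M sodium phosphate, pH 8, in the lysis mix, with and without 20 mg skim milk. Beat once, and include blanks, since milk can carry DNA.
- Alongside, spike known DNA into sand and extract as before. Poor recovery confirms losses, while good recovery suggests low biomass.
- For low biomass, shake and briefly bath sonicate 5 g in phosphate buffer, then pellet and extract everything released, including the orange fines.

Scale the best treatment to 3 to 5 g, pool onto one column, elute in 50 µL and measure by Qubit. If you still fall short, many library preparations accept 1 to 10 ng.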